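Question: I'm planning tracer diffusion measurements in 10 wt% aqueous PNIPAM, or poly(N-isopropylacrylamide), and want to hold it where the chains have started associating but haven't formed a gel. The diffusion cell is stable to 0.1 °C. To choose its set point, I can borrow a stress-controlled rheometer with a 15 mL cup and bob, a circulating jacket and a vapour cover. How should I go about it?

Best answer: You'll be carrying a temperature from an instrument that usually scans to one that sits still. In a scan, the recorded value contains an offset set by how far the sensor and the specimen each fall behind the heater. At rest that offset disappears, so the same number can mean two different states.

Don't assume the scan reads high. In a large cup and bob, faster heating can move the PNIPAM onset down, a plausible but untested reason being that the sensor lags more than the liquid. Your window may be only 1–3 °C wide, so reading a degree low could leave you studying unassociated chains. Not all labs get the same behaviour, so check the borrowed instrument.

For the lower edge, ramp at 5 rad/s using 0.2, 0.5, 1 and 2 °C/min. Use a new portion or a long cold hold between runs, because the associations are slow to come apart. Note which way the G′ upturn moves, and keep only the slow rates that give the same answer. A thermocouple in the liquid will let you check the offset. Confirm, too, that the onset is unchanged over 1–30 rad/s.

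Treat that upturn as the start of the pre-gel state, which can precede both gelation and clouding, so looking for haze won't locate it. For the upper edge, do isothermal sweeps and find where tan δ becomes independent of frequency. Set your diffusion cell midway between the two.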